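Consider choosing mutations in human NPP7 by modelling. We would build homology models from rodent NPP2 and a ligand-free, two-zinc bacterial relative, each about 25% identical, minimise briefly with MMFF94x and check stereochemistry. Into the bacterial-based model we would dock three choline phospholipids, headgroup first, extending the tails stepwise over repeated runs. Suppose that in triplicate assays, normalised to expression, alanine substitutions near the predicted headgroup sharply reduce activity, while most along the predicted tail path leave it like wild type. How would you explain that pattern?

Let's follow a substrate molecule. It sits in a micelle or another lipid assembly until NPP7 arrives, then presents its headgroup to the active site. Its phosphate must sit precisely against two zinc ions and the catalytic threonine, while choline settles into its pocket. Removing one contact here can greatly slow turnover. Its tails, meanwhile, keep flexing, brushing hydrophobic surface or remaining partly among other lipids. Replacing one neighbouring side chain with alanine costs them little.

Does it meet a pocket shaped differently from our ligand-free template? To spoil the headgroup prediction, binding would have to substantially rearrange the catalytic centre. In this family, that centre is largely preorganised by the metals and their conserved ligands, so we would expect mainly small side-chain adjustments. That is an unlikely explanation for our pattern.

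We should give more weight to the uneven accuracy of a model at 25% identity. The metal site is well constrained, but surface loops are not, and brief minimisation and good stereochemistry cannot establish their positions. Errors of a few ångströms, quite plausible there, could put our mutations beside the wrong tail path.

We would read the pattern as support for the predicted headgroup region, with recognition and catalysis depending on precise contacts there and tail binding being diffuse and tolerant. Substitutions beside the zinc ligands may impair catalysis rather than choline binding. The silent mutations neither confirm nor exclude our particular tail path. To test it, we would try bulky or combined substitutions and compare kinetics across substrates, including subsaturating concentrations.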